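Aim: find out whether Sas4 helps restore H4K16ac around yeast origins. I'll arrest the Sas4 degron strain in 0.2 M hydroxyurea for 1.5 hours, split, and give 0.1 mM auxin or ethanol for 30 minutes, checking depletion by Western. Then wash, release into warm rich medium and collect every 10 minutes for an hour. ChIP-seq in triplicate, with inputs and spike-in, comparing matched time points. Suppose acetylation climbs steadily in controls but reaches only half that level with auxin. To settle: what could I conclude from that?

I could conclude that Sas4 is needed for normal restoration of H4K16ac around origins after release, provided the Western confirms depletion. This fits its role in the SAS complex, whose catalytic subunit, Sas2, acetylates H4K16.

New histones arrive largely without this mark, so replication dilutes it and the climb in controls reflects its recovery. Both cultures come from one arrest and share the same hydroxyurea history. The spike-in preserves a global difference that ordinary read-depth scaling could erase, and triplicates should resolve a twofold gap.

Could the auxin culture simply be moving through S phase more slowly? It would take a substantial delay to explain half the acetylation, and there is little reason to expect one. The auxin dose is low and brief, and Sas4 is not essential for replication. Early origins will also have fired in hydroxyurea before the split, so the DNA immediately around them is already replicated in both cultures. Further out, the inputs record copy number at every time point, so they both correct for DNA amount and would reveal any marked lag. Replication speed is therefore an unlikely explanation.

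The remaining acetylation could reflect recycled parental histones, residual Sas4 or another acetyltransferase, so half the signal does not mean Sas4 does exactly half the work. I would report that depleting Sas4 impairs H4K16ac recovery around origins, leaving about half the control level over the first hour.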